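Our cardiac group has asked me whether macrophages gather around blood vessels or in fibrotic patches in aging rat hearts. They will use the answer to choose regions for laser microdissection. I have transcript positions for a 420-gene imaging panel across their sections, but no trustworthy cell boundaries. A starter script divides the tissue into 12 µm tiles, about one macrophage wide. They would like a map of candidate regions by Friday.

I should start with 40 µm tiles, extract signatures by independent component analysis (ICA), and confirm the width by counting contributor genes before mapping anything. The dissection depends on my macrophage map really representing macrophages. Tiles of 12 µm may be so sparse that their markers separate into one-gene components. If I labeled one of those "macrophage," the group would be cutting out tissue on the strength of a single gene. Wider tiles let the markers vary together, and ICA can separate that signal from the surrounding muscle.

I'll build grids at 10, 20, 30, 40, 60 and 90 µm and discard tiles holding fewer than five transcripts. After sctransform, with every gene kept, I'll run FastICA for roughly 100 components. I'll turn each so its most extreme weight is positive and require kurtosis above 3.

Next comes the decision. Within a component, I subtract the mean loading from each gene's loading and divide by the standard deviation. Genes scoring at least 3 in absolute value are contributors. I'll plot, by width, the proportion of components with a lone contributor and the proportion with up to three. I want a safe margin above the size where those surge, while still telling vessels from fibrotic patches. I can't assume that heart shares the limit of other tissues. Stable reruns won't settle it either, since one abundant gene can come back every time.

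At that width, I'll annotate components from their genes and maps, insisting on several coherent markers each for macrophages, endothelium and fibroblasts. I'll combine redundant components and drop artifacts, unreadable signals and anything occupying only a few tiles. Clustering the rest should outline the neighborhoods, and I'll compare macrophage component weights between the vascular and fibrotic ones in each heart. That supports choosing regions. Exact cell counts or cell contacts would require segmentation.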